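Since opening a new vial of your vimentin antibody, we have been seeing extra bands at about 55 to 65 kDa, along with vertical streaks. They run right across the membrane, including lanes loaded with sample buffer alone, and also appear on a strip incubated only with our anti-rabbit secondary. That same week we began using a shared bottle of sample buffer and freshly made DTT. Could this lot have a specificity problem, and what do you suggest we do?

This looks like keratin contamination, most likely in the shared sample buffer or the new DTT. The bands appear without lysate and without the vimentin antibody, so they don't point to a specificity problem with this lot. Skin keratins run at about 55 to 65 kDa, often with vertical streaks, and some rabbit-directed or other polyclonal reagents pick them up.

The quickest test is one gel with no lysate. Load the shared buffer with the current DTT, the shared buffer with fresh DTT from another source, fresh buffer with the current DTT, and both fresh. Leave empty lanes between them and probe with secondary alone. Whichever component the bands follow should be discarded. Prepare its replacement with gloves, clean tubes and fresh ultrapure water, and freeze single-use aliquots. If the bands follow any fresh DTT, it may simply be reducing existing keratin more effectively, so that it enters the gel.

If the signal also crosses the empty lanes, suspect the running buffer, gel solutions or apparatus. Make fresh running buffer, wash the plates, combs and tank, rinse the wells before loading, and try a precast gel. Should a trace remain, switch to a different, highly cross-adsorbed anti-rabbit secondary or dilute yours further. Lowering DTT to about 10 to 20 mM can also help.

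Samples already mixed with the contaminated buffer will keep giving the bands, so go back to untouched lysate if you have any. Vimentin runs at about 54 to 57 kDa, within the affected region, so we wouldn't quantify the recent blots.

Once the blanks are clean, run the new vial on a positive lysate such as HeLa and a negative or very low one such as MCF-7, alongside the old vial if any remains. Should extra bands then appear only with lysate and the new primary, send us the images and lot number and we will investigate.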